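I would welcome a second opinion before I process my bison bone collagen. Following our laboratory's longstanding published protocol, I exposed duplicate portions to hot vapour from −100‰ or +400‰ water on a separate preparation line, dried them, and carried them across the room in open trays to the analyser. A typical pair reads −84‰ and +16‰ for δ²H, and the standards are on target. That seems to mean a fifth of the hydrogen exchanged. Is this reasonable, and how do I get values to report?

The usual approach is to compare your fraction with the published 17–25%, and its flaw is that those figures depend on technique. They come mostly from offline work. Collagen equilibrated for two hours at 60°C in an evacuated autosampler, then analysed without meeting air, tends to show only about 6%.

Your portions, however, were treated on a separate line and transferred through room air. That is an offline procedure, so the published range is the appropriate comparison and a fifth is unremarkable. Go ahead as usual.

1. Confirm that both portions of each sample had the same drying and transfer times as the standards.
2. Choose and state α, the fractionation factor between exchangeable hydrogen and water. I use 1 here, but follow your protocol.
3. Calculate f = (δheavy portion − δlight portion) / [α(δheavy water − δlight water)]. Your pair gives 100/500, or 0.20.
4. Calculate δexchangeable = α(δwater + 1000) − 1000. For your light water, this is −100‰.
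5. Calculate δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f). The light portion gives (−84 + 20)/0.80, or −80‰. The heavy portion gives (16 − 80)/0.80, also −80‰, which confirms the arithmetic.
6. Repeat this for every bison, using its own fraction.
7. Report f and α with the temperature, duration and transfer procedure, so that readers can tell whether their data are comparable.

There is no agreed fraction for collagen, and findings vary among laboratories. The idea that re-adsorbed moisture raises offline figures also remains unproven. Check your fractions against your laboratory's earlier runs with this protocol. If they agree, you have no reason to repeat the work or to substitute the lower online figure.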